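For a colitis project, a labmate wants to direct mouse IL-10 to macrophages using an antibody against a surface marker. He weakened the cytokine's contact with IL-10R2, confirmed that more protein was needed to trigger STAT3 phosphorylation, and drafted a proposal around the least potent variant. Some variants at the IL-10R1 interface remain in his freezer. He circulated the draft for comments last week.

The customary move is to take a weak variant and trust the antibody to revive it, but weakness does not reveal whether the defect is one that anchoring can repair. IL-10 binds cells mainly through IL-10R1. His variant may therefore sit on macrophages and bystanders normally while signaling poorly, and a second tether would offer little.

My review asked him to thaw the whole panel and measure binding to cells expressing both chains. He should titrate tagged proteins lacking the targeting antibody, include wild type up to saturation, subtract flow staining on receptor-negative cells, and confirm on macrophages. The proposal should center on variants with a marked loss of cell binding that can still activate STAT3 at high doses.

I also noted that this extrapolates from a small body of IL-12 work. To see whether it holds for IL-10, he needs matched fusions and the quotient EC50(irrelevant antibody) / EC50(macrophage antibody). A high value that falls toward one when the marker is blocked or deleted would justify proceeding.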